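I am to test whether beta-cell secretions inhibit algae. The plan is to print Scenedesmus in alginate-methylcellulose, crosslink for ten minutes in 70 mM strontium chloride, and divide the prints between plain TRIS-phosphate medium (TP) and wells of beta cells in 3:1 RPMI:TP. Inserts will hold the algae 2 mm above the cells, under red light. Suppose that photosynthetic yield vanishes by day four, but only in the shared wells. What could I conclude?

Contact between the partners is the obvious objection, but the inserts keep them apart.

What bothers me is that my groups have different histories. After chemical treatment, one returns to familiar medium while the other lands in something formulated mainly for different cells. A handling step like that can do harm that appears only days later, when it is easily credited to the variable under study.

My shared-well algae would go directly from strontium into mostly RPMI, and that transfer can itself kill printed Scenedesmus, however normal it looks at first. So I could conclude nothing about secretions. I might go hunting for an inhibitor that doesn't exist.

The transfer loss is unexplained, but five minutes in the algae's own medium prevents it. I'll remove the bath, immediately cover every print with TP, and time five minutes before dividing them, since merely rinsing would leave most of the problem. The TP will contain 0.75 g/L sodium nitrate instead of ammonium chloride. I'll then compare blend with beta cells against blend without them through day seven, giving both groups the same soak.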